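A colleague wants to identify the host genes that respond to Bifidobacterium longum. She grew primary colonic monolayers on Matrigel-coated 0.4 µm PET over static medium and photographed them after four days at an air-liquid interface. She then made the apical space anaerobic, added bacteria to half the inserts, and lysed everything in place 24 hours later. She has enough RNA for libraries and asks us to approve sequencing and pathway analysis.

Her only photographs predate both the anaerobic switch and the bacteria. On this membrane, a sheet that thrives in air can lose most of its cells within a day of anaerobic coculture. Her gene list could therefore describe injury and the selection of survivors, which normalization cannot undo.

Hold the sequencing and repeat on 8 µm PET bearing a thin collagen film, since cells will not reach confluence on large pores alone. Activate the membrane with plasma for 5 minutes, 5% aqueous 3-aminopropyltriethoxysilane for an hour, a wash, and 1% glutaraldehyde for 30 minutes. Air-dry, then gel 200 µL of neutralized 1 mg/mL collagen I in a 12 mm mold. Dry at 40 °C for at least 5 hours, rinse, mount on oxygen-impermeable inserts, disinfect, and coat with 1% Matrigel.

This support has had little validation, so she should first take both membranes through the full exposure and image their entire area. Sequence intact cultures against bacteria-free controls on the same support, because the composite itself increases IL-8 secretion.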